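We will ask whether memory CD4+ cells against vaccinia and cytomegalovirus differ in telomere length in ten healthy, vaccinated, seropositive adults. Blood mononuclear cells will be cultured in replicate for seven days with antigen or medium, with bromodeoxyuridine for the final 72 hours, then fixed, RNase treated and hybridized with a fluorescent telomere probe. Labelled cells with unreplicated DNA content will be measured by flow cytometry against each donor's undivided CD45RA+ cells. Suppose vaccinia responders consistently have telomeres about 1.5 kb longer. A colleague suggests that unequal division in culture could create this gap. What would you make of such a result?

Flow-FISH reports telomere content per cell, and selecting BrdU-labelled cells with unreplicated DNA identifies responders without counting their duplicated telomeres. These cells have divided, so the colleague's concern deserves some arithmetic. At roughly 50–100 bp lost per division, a 1.5 kb gap requires about 15–30 extra divisions in the cytomegalovirus responders. Seven days allows perhaps five to ten in total, and both populations are dividing. A difference of even three divisions would contribute only about 0.15–0.3 kb, and activation-induced telomerase would tend to reduce that. I would conclude that vaccinia-specific memory cells capable of proliferating already had longer telomeres than their cytomegalovirus-specific counterparts in these donors.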